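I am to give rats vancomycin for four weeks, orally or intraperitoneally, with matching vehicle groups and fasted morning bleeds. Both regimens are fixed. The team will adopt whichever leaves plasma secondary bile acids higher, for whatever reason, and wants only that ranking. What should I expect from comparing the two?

I am measuring one active treatment against another, and an effect common to both drops out. Fly researchers meet this when a supposedly inactive version of a neuron silencer weakens behaviour itself, understating the total deficit.

Injected vancomycin does something comparable. Despite mainly renal clearance, it lowers secondary bile acids and hippuric acid in rats, probably by reaching gut bacteria. But that misleads only if I treat the injected group as undisturbed and call the gap the whole microbial effect. Here the gap is itself the answer, and a shared fall cannot change which group is higher.

I expect both to fall below their vehicles, with the injected rats typically retaining more. I'll compare the regimens directly, as planned, and report the difference with its confidence interval.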